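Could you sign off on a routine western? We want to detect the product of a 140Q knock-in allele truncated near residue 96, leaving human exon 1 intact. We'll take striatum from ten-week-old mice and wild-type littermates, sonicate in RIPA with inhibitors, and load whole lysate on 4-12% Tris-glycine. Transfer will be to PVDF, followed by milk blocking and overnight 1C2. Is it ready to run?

Most people would ask whether everything has already aggregated, but ten weeks is young enough for soluble protein. What catches my eye is a standard detection scheme applied to an unusually short, scarce target. Recognition and retention depend on the whole molecule, and with little material, a shortfall in either can erase a band.

Here recognition rests on 1C2 and retention on PVDF, so a working allele could look silent. Even with 140 glutamines available, 1C2 can miss this fragment on direct blots, possibly because of its conformation. PVDF can lose it while keeping longer forms. Neither finding is universal across labs, so compare both antibodies and membranes on spare lysate as you make these changes.

Switch to nitrocellulose and mEM48, titrating from 1:50. Leave the stacking region attached, since mEM48 also detects the aggregates trapped there. Add a lane of exon 1 transgenic brain with a similar repeat, and expect it to be much stronger than your samples. Look near 50 kDa, almost twice the calculated mass, but let that lane guide you, because the same fragment can run near 100 kDa on Tris-acetate. Accept the band only if the littermates lack it, as mouse IgG heavy chain also runs at 50 kDa.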